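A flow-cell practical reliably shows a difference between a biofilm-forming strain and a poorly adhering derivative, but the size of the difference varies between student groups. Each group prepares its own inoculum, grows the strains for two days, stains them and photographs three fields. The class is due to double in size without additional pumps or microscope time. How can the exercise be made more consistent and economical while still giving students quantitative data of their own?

I would run a few shared flow cells and give each group its own crystal violet microtitre assay. Plates provide cheap, replicated numbers without pumps or microscope time, while the flow cells show the architecture.

The likeliest sources of variation are the inocula and the choice of fields. Prepare one culture of each strain centrally, adjust both to the same OD600 (about 0.05), and fix the attachment period at one hour. Before staining, flush every channel at the same higher flow rate for the same time, using settings that clear drifting cells from a spare parent channel without tearing its biofilm. Gentle growth flow can leave loose cells that make the derivative look better than it is, by an amount that may vary with handling. Three fields sample a patchy biofilm poorly, so take five or more at preset positions away from the inlet and walls. To fit this in, have a demonstrator collect single low-magnification images in one session, then give each group coded images to measure for coverage with a common threshold rule.

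For the plates, use six wells per strain plus medium blanks, avoiding the outer wells. Grow for 24 to 48 hours, read the OD600, rinse, and stain with 0.1% crystal violet for 15 minutes. Rinse again, dissolve in 30% acetic acid and read at about 590 nm. Demonstrate the rinsing, since that is where students differ most.

Pilot the plates first, because static growth may not reproduce the difference. If it doesn't, try half-submerged coverslips stained and extracted the same way. Finally, pool the class results, with one mutant to parent ratio per group, so the remaining variation becomes a lesson in replication.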